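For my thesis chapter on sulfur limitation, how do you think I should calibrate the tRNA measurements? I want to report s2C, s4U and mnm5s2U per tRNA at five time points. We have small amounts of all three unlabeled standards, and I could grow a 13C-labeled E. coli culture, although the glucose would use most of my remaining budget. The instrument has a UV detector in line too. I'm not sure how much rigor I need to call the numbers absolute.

I'd skip the 13C culture and use your unlabeled standards for MS calibration, with in-line UV to measure how much tRNA you injected. That is enough to call the numbers absolute, provided you show recovery and precision. The accuracy would come from those standards even with a labeled culture.

Check the stock concentrations by UV using published extinction coefficients, then run six-point curves bracketing your samples. Quantify A, C, G and U at 260 nm against ordinary nucleoside standards. Divide their molar sum by about 70, the approximate number of unmodified residues per tRNA, and state that assumption. You can also cross-check s4U near 330 nm.

Use three biological replicates per time point, digest 1 to 2 µg each, randomize the injections and run a pooled digest every six to eight samples. Spike early and late samples before digestion, aiming for 80 to 120% recovery and replicate variation below 15%. Confirm separately that longer digestion releases no more. Keep standards in frozen single-use aliquots and protect s4U from light.

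Those checks can miss mnm5s2U losses with Benzonase, venom phosphodiesterase and phosphatase, which can leave a dinucleotide (positive m/z 610.121) and an unidentified +154 Da product (about 458.1). Scan for both. If they're substantial, validate another digestion or report mnm5s2U as a lower bound.

Check tRNA purity at every time point, because rRNA fragments from starved cells can mimic a loss of thiolation.

If matrix effects vary between samples, use standard addition. Only if drift remains unmanageable would I buy the glucose, and then a 50 to 100 mL culture should be plenty.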